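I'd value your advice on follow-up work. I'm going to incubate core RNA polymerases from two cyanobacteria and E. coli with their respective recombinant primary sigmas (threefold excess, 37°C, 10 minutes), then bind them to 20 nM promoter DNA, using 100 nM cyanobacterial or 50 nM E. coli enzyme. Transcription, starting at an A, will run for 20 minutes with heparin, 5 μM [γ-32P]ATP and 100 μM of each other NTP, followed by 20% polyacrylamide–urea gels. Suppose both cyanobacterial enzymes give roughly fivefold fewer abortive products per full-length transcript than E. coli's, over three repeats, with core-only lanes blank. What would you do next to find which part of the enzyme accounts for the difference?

Each RNA carries one 5′ label, so your ratio counts abortive releases per completed transcript. Unequal enzyme concentrations should mainly change how many promoters are occupied, which cancels in that ratio, and heparin limits rebinding.

Might assembly with recombinant sigma have created the difference? Sigma normally binds and leaves core reversibly, all three enzymes were assembled alike, and blank core-only lanes show that unassembled core adds no signal. Poor assembly would reduce both products together. With two cyanobacterial enzymes agreeing, I'd take the difference as real and start mapping.

The candidates are sigma, whose region 3.2 obstructs the growing RNA and whose promoter contacts must break for escape, and core, which holds and extends short RNAs. A sigma effect would lead me to exchange region 3.2, then regions 2 and 4. A core effect would point me towards the large cyanobacterial trigger-loop insertion and residues contacting the hybrid.

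So I'd do reciprocal sigma swaps next, on the same promoter beside the original pairings, and see whether low abortive output follows sigma or core among the active hybrids.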